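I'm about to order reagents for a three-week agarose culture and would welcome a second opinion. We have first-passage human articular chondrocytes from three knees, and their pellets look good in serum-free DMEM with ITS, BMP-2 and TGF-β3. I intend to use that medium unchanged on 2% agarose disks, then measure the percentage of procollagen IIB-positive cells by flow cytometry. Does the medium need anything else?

A percentage like this comes from cells that survive in the gel, are released with agarase, and are stained for the procollagen inside them. It therefore depends on a medium that supports both survival and the cartilage phenotype.

Pellet medium can fail on survival when the embedded cells are human marrow MSCs expanded without serum. Those cultures benefit from 5% defined expansion medium throughout induction. Your cells are articular chondrocytes, which survive in agarose in ordinary serum-free ITS medium, so go ahead with your recipe unchanged.

Cast 100 µL disks at 9 million cells/mL. Replace the medium daily for three days and every two to four days afterward, with a routine live/dead check on an undigested disk. At three weeks, incubate each disk for an hour at 37°C in 500 µL of 100 U/mL agarase. Add a fixable viability dye before fixing, permeabilizing and staining for IIB. Calculate your percentage among live cells, since recovery from the gel may itself damage some.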